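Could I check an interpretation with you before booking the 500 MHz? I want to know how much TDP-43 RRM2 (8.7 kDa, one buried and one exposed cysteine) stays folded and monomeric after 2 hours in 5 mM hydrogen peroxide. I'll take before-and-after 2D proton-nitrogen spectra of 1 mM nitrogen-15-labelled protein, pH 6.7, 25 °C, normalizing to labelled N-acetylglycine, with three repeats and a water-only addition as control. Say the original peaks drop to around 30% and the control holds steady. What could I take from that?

I imagine one RRM2 molecule as the peroxide arrives. Its exposed cysteine is oxidized first and can link to a neighbour. The buried one reacts only when the fold opens, but once it is modified, repacking the core becomes difficult and the chain is prone to unfolding and further cross-linking. Such molecules leave the original peaks, while untouched ones keep contributing in proportion to their number.

Could the molecule stop at a folded dimer and still be counted as monomer? At about 17 kDa it would be visible, and residues far from the link might barely shift. But it would tumble more slowly, giving broader peaks of very roughly half the height per subunit, with shifts near the cysteine. Folded dimers alone would not readily explain a drop to 30%, so much of the protein is probably going further, which suggests the dimer is an intermediate. If a tenth of the protein lingered there, it would add about five percentage points. For dimers to dominate the remaining signal, they would need to hold roughly a third or more of the protein, and your own spectra would show that as broadened survivors and much greater loss around the exposed cysteine.

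The molecule also keeps reacting inside the magnet. A spectrum lasting ten or twenty minutes, easily achieved at 1 mM and centred on the two-hour mark, makes that a small error.

I would take it that roughly 30% remains folded monomer after two hours, and that peroxide has moved about 70% out of that state, given the steady control and internal standard. I would use resolved core peaks, confirm that their positions and widths are unchanged, and allow that a little dimer could make the figure slightly high. The loss alone would not tell you how the rest divides between dimers, unfolded chains and aggregates. It is worth booking the time.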